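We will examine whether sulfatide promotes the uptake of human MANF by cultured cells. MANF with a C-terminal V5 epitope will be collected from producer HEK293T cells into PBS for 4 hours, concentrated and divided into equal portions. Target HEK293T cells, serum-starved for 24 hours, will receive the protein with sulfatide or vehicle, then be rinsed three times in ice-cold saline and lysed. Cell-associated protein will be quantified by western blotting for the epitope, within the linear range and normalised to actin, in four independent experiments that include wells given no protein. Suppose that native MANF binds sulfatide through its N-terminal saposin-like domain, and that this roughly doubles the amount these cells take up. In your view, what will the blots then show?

My first question is whether tagged MANF will behave like the native protein. A C-terminal V5 masks the terminal RTDL sequence, weakening KDEL-receptor recognition. That should favour secretion from the producers and might alter baseline binding to the targets. To abolish the effect, though, sulfatide-driven uptake would have to depend on that tail. The stated interaction uses the separate N-terminal domain, which the tag should leave intact, so I expect the enhancement to survive.

I also wonder about protein left on the cell surface, since cold saline won't strip everything. A large, constant surface pool would compress the ratio, while sticky sulfatide complexes could inflate it. But MANF is small and soluble, three rinses should remove most loosely held protein, and nothing here suggests that the residue would dominate. An acid wash would help if I needed to prove internalisation.

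I therefore expect a V5 band at roughly 20 kDa in both MANF-treated conditions, about twice as strong with sulfatide as with vehicle after normalising to actin. The wells given no protein should lack that band, because endogenous MANF carries no V5.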